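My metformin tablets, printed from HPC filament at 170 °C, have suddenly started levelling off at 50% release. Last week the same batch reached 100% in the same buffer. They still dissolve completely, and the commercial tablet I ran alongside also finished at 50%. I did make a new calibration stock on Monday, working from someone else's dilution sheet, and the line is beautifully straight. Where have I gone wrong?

Your new standards are almost certainly twice as concentrated as you think. That halves every result, including the commercial tablet's, while leaving the line perfectly straight.

Compare Monday's slope with last week's, expecting about double. Then check the sheet for a different flask size, a doubled aliquot or a skipped twofold dilution. If the slopes match, look instead at your sample dilution factor and the vessel volume in the calculation.

To confirm, weigh 50 mg of metformin hydrochloride into 100 mL of buffer and dilute 2 mL to 100 mL. This 10 µg/mL standard should read roughly 0.8 at 233 nm in a 1 cm cell. Recalibrate from that stock and recalculate your saved absorbances. You probably won't need to repeat the dissolution.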